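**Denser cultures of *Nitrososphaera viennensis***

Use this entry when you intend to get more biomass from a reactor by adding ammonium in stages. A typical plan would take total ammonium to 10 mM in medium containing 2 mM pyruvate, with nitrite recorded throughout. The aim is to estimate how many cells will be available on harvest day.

1. **Provide 1 mol of pyruvate per 2 mol of ammonium, including all feeds.** For 10 mM ammonium, use 5 mM. The ratio is workable, though not proven to prevent a stall.
2. **Count cells whenever you assay nitrite late in the run.** With only 2 mM pyruvate, numbers stop increasing from about 6 mM nitrite while oxidation continues, so nitrite can promise far more cells than you have.
3. **Multiply the latest count by the harvest volume.** This reflects the cells actually present. Without a count, plan on the plateau density of 2 × 10⁸ cells/mL.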